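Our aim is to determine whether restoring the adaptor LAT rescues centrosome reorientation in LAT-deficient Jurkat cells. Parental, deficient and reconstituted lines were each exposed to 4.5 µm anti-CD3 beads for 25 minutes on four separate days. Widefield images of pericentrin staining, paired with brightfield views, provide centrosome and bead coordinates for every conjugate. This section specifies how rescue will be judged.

Conventional scoring treats a centrosome near a bead as polarized, but Jurkat cells can readily internalize these beads, so restored uptake could masquerade as rescue. Dropping the affected cells could leave unrepresentative samples.

We will therefore judge rescue on a planar surface. Each line will be labeled with mouse anti-CD3 and placed on anti-mouse IgG-coated glass for 15 minutes at 37°C. Polarization will require a centrosome centered at the glass in both orthogonal views. Because uptake frequency is unknown, bead results will remain provisional until z-stacks with cortical actin staining establish bead locations.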